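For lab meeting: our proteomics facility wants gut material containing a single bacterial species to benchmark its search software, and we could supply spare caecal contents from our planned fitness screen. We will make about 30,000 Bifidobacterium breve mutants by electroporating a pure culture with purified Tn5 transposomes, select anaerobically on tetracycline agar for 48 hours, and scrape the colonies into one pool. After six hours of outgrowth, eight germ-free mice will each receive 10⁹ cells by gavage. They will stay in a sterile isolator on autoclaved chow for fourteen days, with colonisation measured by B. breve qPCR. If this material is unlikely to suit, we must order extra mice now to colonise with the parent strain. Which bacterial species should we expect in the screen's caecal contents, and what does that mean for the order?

Let's trace where a second species could get in. If we were delivering the transposon by conjugation, we would worry about donor E. coli surviving selection and expanding in the mice. But we are electroporating purified protein and DNA into a pure culture, so there is no donor. Any residual DNA from making the reagents cannot colonise anything.

The mice are germ-free, the isolator is sterile and the chow is autoclaved, so none should contribute living bacteria. We will have mouse and dietary proteins, possibly with traces of dead microbes from the food, but mice given the parent strain would have those too.

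Could we scrape up a stray contaminant? Assuming similar colony sizes and outgrowth, one colony among 30,000 would contribute 10⁹ ÷ 30,000, or about 33,000 cells per mouse. Even a hundredth of that might establish in an empty gut, and our B. breve qPCR would miss it. That tells us contamination would matter, but not that it is likely. It would require a lapse in asepsis and an organism that persists on anaerobic tetracycline plates, and nothing in our plan supplies one.

Would the mutants themselves spoil the benchmark? They are all B. breve, and fourteen days of competition changes only their proportions. The tetracycline resistance protein and a few disrupted proteins do not alter the species composition the facility asked for.

So we should expect B. breve alone, offer the spare caecal contents and order no extra mice. We can be about as confident as for any carefully run monocolonisation. Since our qPCR cannot establish purity, the one check worth adding is broad-range 16S sequencing of the material before we hand it over.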